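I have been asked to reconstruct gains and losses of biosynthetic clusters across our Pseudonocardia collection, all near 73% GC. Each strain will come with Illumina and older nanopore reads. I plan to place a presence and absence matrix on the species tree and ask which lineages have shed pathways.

Every false zero could become an evolutionary loss. With such data, short-read-first hybrids can drop whole clusters despite deep sequencing. Labs' experiences differ, so I will check every strain. I will assemble its long reads alone in Canu, polish with short reads in Pilon, and compare with the hybrid by nucleotide alignment. Recovered clusters with continuous long-read coverage count as present. A zero requires agreement from both assemblies and from raw long reads mapped to a relative with the cluster. Unresolved cells go into the matrix as missing data.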